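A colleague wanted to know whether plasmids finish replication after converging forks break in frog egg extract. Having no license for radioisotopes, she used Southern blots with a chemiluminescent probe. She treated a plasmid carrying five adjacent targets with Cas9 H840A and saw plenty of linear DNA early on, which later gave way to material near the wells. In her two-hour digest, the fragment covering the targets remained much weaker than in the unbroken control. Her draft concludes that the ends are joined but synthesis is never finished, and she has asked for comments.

The conclusion is premature, because the five targets may have suppressed the repair she set out to measure. Tandem Cas9 nickase sites break forks efficiently but can leave synthesis at the no-repair level, whereas one site permits detectable completion. Obstruction by bound Cas9 is the likely, unproven explanation. Blotting cannot avoid a problem in the reaction itself, and large products can form without synthesis being finished.

I recommend changing the substrate as follows.

1. Alternate six tet operators with five Nb.BsmI sites, all nicking one strand at 23 bp intervals. Nick in vitro and gel-purify the circles to remove the enzyme.
2. Prebind Tet repressor for an hour and include it in the extract. It inhibits resealing but lets forks through, so nearly every plasmid should suffer a collapse. Omit it for the no-collapse control.
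3. Blot undigested early samples within the detector's linear range. Calculate the collapsed fraction as f = 2L/(L + C), using the linear and circular monomer signals. If the linear band is hidden, use f = 2(1 − C/C₀), where C₀ is the control's peak circular signal. Fast repair lowers these estimates.
4. Extract the two-hour samples with phenol–chloroform, since spin columns lose large repair products.
5. Digest, then normalize the fragment spanning the nicks to a distant fragment and to the control reaction.
6. Look for a value above 1 − f/2, adjusted for replication efficiency. Her probe also detects unreplicated plasmid, so she must account for it in both calculations.

If she needs Cas9, she should keep one target, add the complex for the last ten minutes of licensing, and include a nuclease-dead control. The guide must spare the reference fragment, and the noise calls for about six replicates. Two targets or wider spacing are untested compromises that she would have to check against a single site.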